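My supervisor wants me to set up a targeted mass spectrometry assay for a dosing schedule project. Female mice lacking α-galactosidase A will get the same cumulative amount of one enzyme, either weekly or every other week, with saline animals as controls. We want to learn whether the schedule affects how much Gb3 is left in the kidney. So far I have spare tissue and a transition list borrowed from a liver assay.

That borrowed list is my first concern. Mouse kidney contains Gb3 bearing one or two additional hydroxyls on the ceramide, which a liver assay has no reason to include. In males these forms persist through treatment while ordinary Gb3 drops. Omitting them would make the kidney look cleaner than it is, but folding them into one number would add a large constant to both schedules and blur any gap.

I therefore need transitions for all three classes, across saturated and unsaturated chains from about C16 to C26. I prefer protonated precursors, since with sodium adducts a potassium adduct can pass for an extra hydroxyl. After locking the assignments on pooled control and dosed kidneys, I will calculate amounts from the internal standard, divide by protein, and keep three subtotals per animal.

The schedules will be judged on the non-hydroxylated subtotal. I will take logs, find the difference in group means and its confidence interval, and exponentiate. Each hydroxylated subtotal goes alongside as a percentage of saline. Their resistance is unverified in females, so I must inspect those percentages first. A decline would be worth reporting in itself.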